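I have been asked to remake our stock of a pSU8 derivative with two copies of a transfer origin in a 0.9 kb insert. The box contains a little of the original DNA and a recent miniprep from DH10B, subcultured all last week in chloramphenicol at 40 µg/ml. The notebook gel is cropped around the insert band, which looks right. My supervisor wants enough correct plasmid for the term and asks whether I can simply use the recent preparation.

I cannot answer without seeing the backbone. Paired origins, this cat vector and a week of strong selection could favour IS10 insertion just before the cat coding sequence, probably by improving resistance. DH10B can supply the element whatever its listed genotype says, and the insert band would look exactly the same.

I will digest both preparations with enzymes that release the insert without cutting IS10. The backbone should be 2.3 kb. If it runs at 3.6 kb, or I see both sizes, I will amplify across the cat promoter and sequence for IS10 and its flanking 9 bp duplication.

The change that matters most is to retransform with unaffected DNA and use about 10 µg/ml throughout, on plates and in broth. Dropping to our standard 25 µg/ml could still select the insertion. An untransformed control will tell me whether I need slightly more drug.

I will keep passages few and reserve some original DNA. Support for the low dose is modest, so I will check the finished batch for both backbone enlargement and insert deletions.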